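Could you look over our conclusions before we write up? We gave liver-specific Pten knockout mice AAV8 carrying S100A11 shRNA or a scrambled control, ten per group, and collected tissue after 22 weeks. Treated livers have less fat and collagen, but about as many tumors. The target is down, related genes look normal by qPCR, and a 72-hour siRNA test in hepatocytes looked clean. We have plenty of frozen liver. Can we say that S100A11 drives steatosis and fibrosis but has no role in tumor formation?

Checking relatives by qPCR and brief culture is standard, but both can miss the partial loss of S100A10 protein that may follow sustained S100A11 knockdown in liver. Since S100A10 depletion reduces fibrosis and promotes tumors in fatty liver, it could flatter your collagen result and cancel a drop in tumor number. The coupling rests on limited evidence, so test it this way.

1. Run paralog-specific westerns and RT-qPCR for both genes on all twenty livers. Express normalized values relative to scrambled controls. Lower S100A10 protein with steady mRNA suggests post-transcriptional loss.
2. If the protein is down, add an S100A10-only knockdown with comparable depletion. Reports conflict on whether that improves or worsens steatosis, and you need the answer for your mice. Don't subtract its effect, because the contributions may not add.
3. Test attribution by restoring S100A10 to control levels during knockdown, and try another hairpin.
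4. Analyze tumor volume separately from number.

Until S100A10 proves intact or is restored, describe effects of the knockdown treatment. Please drop the claim that S100A11 has no role in tumor formation.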